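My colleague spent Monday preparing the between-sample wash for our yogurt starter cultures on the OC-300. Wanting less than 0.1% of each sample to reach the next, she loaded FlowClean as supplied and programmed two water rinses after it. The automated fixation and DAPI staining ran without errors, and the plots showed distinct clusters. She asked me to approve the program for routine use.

Approving this would risk reporting cleaner damage as biology, while promising cleanliness the wash cannot deliver. Undiluted FlowClean is hardly better than water at removing cells, and even a tenfold dilution can shift DAPI fingerprints, probably through residue. She should use 1% in ultrapure water (2 mL plus 198 mL), still rinse twice, and replace her 0.1% target with an expectation of about 1–4%. Because the evidence covers few organisms, I would approve once she has measured blanks following her starters and matched their fingerprints to water-washed and hand-stained controls.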